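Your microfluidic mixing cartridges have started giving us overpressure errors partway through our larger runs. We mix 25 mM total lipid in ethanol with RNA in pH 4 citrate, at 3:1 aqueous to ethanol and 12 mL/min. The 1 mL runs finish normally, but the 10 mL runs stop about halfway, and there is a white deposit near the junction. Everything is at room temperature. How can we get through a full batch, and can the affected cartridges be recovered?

The likeliest cause is lipid and RNA precipitating where the streams meet, gradually narrowing the channel. A 1 mL run ends before enough accumulates. The quickest way to finish a batch is to split it into 2 to 3 mL runs, using a clean or fresh cartridge for each, and pool them after checking size.

For an uninterrupted run, try these in order:

1. Make sure the lipids are fully dissolved. Cholesterol and DSPC can crystallise from cool or wet ethanol. Use anhydrous ethanol, warm to 40 to 50 °C until clear, and pass through a 0.2 µm PTFE filter. Load promptly, within the cartridge's temperature rating.

2. Reduce the lipid to 12.5 mM and halve the RNA concentration to preserve N/P. This usually slows fouling, and you can reconcentrate by ultrafiltration after buffer exchange.

3. If it still blocks, run 10 mL without RNA. A deposit points to lipid solubility, so dilute the lipid further. A clean run implicates RNA complexes, so try 25 to 50 mM sodium acetate at pH 4 in place of citrate, and check that N/P is around 6, since aggregation is worst near charge neutrality.

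Keep 3:1 and 12 mL/min while testing, because slowing the flow can enlarge the particles without preventing the deposit. Recheck size and encapsulation after any change, including in material from the interrupted runs.

Recovery depends on the cartridge type. Those labelled single-use should be replaced. For reusable ones, flush slowly with ethanol to dissolve lipid, soaking for about 10 minutes if the care instructions allow. Follow with nuclease-free water, PBS at pH 7.4 to loosen RNA complexes, water again and ethanol, then dry. Please don't force a blocked channel or override the pressure limit.

Before committing more RNA, run ethanol and buffer alone at 12 mL/min. Retire the cartridge if it leaks, retains a deposit or runs at a higher pressure than a new one.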